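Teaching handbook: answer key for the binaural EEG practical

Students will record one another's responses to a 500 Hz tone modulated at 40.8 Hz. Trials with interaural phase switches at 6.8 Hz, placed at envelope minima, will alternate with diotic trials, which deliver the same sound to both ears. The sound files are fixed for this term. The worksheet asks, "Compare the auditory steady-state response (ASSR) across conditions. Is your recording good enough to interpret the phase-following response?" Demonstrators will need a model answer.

1. Do not require equal ASSRs. At these rates, switching gives a larger measured ASSR on average, despite identical envelopes. That holds at the right mastoid in mostly older adults with ±90° switches. Young students may show another pattern, so allow differences in either direction.

2. Require the calculation 6 × 6.8 = 40.8 Hz. It places the switching response's sixth harmonic in the ASSR bin, where it perhaps contributes the extra amplitude. Give no credit for proposing longer epochs, which cannot resolve identical frequencies.

3. Ask for both conditions' amplitudes at 34.0, 40.8 and 47.6 Hz. The outer two show whether switching harmonics are visible near the ASSR.

4. Give most marks for comparing noise in nearby nonharmonic bins and artifact rejection rates, since these assess quality without assuming equal responses.

5. Give a bonus for suggesting 81.6 Hz modulation with unchanged switching. The conditions do not differ detectably there, making agreement a usable check.

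6. For unequal ASSRs with similarly low noise and rejection rates, enter "Keep the recording and interpret the phase-following response" as the correct answer.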